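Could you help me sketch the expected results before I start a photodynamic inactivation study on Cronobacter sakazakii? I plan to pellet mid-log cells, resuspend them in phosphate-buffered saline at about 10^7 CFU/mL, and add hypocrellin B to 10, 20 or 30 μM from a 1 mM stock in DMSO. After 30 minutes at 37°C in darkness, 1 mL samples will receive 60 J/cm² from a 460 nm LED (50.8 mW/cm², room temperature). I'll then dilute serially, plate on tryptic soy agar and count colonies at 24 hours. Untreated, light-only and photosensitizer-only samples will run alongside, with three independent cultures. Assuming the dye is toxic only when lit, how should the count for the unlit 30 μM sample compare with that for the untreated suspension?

With the dye inactive in the dark, the remaining difference between these two samples is the solvent. Reaching 30 μM from a 1 mM stock brings in 3% DMSO by volume, and the cells will sit in it for roughly 50 minutes, counting the 30-minute incubation and the 20 minutes it takes to deliver 60 J/cm² to the lit samples. Could that lower the count by itself? Enteric bacteria such as Cronobacter generally tolerate a few percent DMSO well. Growth inhibition usually needs something nearer 10%, and rapid killing takes considerably more. Your cells are also barely growing in saline, so slower growth would not separate the samples, and serial dilution makes the solvent negligible before plating. The unlit 30 μM sample contains your highest DMSO dose, so it already covers the solvent as a control.

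Expect the unlit 30 μM sample and the untreated suspension to give essentially the same count, about 10^7 CFU/mL, differing only by ordinary plating scatter of roughly 0.1 to 0.2 log.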